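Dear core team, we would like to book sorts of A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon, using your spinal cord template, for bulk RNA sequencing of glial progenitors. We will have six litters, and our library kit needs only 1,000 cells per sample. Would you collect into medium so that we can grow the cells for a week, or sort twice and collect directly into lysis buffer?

Dear colleagues,

Most users worry about losing cells in a double sort, but your kit needs so few that yield won't decide this.

Our concern is reusing a template built for another tissue. Gates separate only the populations that their designers examined, and anything new with the same staining falls inside them. In mouse colon, standard dendritic cell gates let in atypical macrophages, whose gene expression then gets ascribed to dendritic cells. With your samples, a second pass would recover any such cells again. We would report excellent purity, and you would publish their transcripts as progenitor genes.

Please collect into medium. At this age, about 78% of dorsal telencephalic cells in that gate are βIII-tubulin+ postmitotic neurons. What distinguishes them is that they adhere weakly and survive badly under progenitor conditions. Plate on fibronectin/laminin in DMEM/F12 with N2 and 10 ng/mL bFGF, and passage twice over about seven days, discarding whatever doesn't attach. Leave out serum, which induces astrocytes, and don't replace bFGF with PDGF-AA, which keeps the neurons and loses the progenitors. Give all six litters the same schedule, describe them as culture-expanded, and lyse once 300 cells from each sister well show no βIII-tubulin.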